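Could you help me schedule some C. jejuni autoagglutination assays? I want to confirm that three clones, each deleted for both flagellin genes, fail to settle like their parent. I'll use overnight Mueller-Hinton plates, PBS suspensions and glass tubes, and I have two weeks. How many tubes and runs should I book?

The count depends on whether one permissive condition can separate your strains. Where a little activity gives the full outcome, damaged and healthy look alike, just as yeast with defective splicing can grow normally on a small amount of correctly spliced product. That probably explains why partial flagellar defects can escape notice in PBS and appear in Mueller-Hinton broth containing 0.002% Tween-20.

There must be some activity left for this to happen, however. Without either flagellin, your clones can build no filament, and PBS is adequate for detecting complete loss.

Book three runs from fresh cultures, each with twelve PBS tubes, giving triplicates of the parent and each clone. Start at an OD600 of 1.0, and read the top millilitre then and 24 hours later. Expect the parent to settle and the clones to stay largely suspended.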